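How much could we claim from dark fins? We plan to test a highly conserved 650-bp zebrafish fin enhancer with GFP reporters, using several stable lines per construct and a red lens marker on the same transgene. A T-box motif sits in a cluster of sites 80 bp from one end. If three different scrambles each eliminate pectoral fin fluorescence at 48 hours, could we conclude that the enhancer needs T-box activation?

Best answer: Failed transgenesis is the obvious worry with dark fish, but your lens marker identifies the carriers.

I would focus on the fact that all three tests put a defect in the middle of interacting components. When output then vanishes, either that component supplied something indispensable, or the defect stopped the others from doing their jobs. Varying the defect need not distinguish these.

Each scramble might distort the protein assembly on your cluster and so incapacitate the remaining enhancer. You would then overstate the need for T-box input. A conserved mouse limb enhancer can be silenced by substitutions at a site whose wholesale removal it tolerates. The evidence is narrow and the mechanism inferred, so in fish this is a suspicion to check.

From the scrambles alone, claim that changing those bases inactivates this reporter. To go further, remove the motif with its neighborhood, using two nested cuts from the near end. Compare them with the intact enhancer in your own fish, recording the fraction of carriers with green fins, the pattern and the brightness. Loss in these too would support activating input, with the caveat that other sites went as well.

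Green fins would show that the remainder can manage without it. In that event, invert 50–80 bp spanning the motif, with and without a scramble, using two sets of breakpoints. Recovery alongside a working unscrambled inversion would favor disruption. Before ruling out a T-box activator, particularly if the inverted mutant stays dark, mutate adjacent sites alone and with the scramble. Brighter or recovered fluorescence would suggest that your cuts also removed a repressor.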